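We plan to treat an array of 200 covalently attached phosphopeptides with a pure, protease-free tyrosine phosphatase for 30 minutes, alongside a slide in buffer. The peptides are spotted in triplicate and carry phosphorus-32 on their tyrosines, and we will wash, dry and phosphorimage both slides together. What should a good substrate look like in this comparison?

You are reading activity from a disappearing signal, and only one slide meets any protein. That arrangement can mislead whenever material can lower the reading just by being there. On an antibody-stained array, for instance, a phosphatase that stays bound could keep the antibody off a peptide, so that a fully phosphorylated spot passes for a substrate.

For that to happen, however, detection must depend on something reaching the phosphate. Your phosphate reports its own presence, and the beta particles from phosphorus-32 pass easily through a layer of protein. A peptide that is merely covered will give its full signal.

Expect good substrates to be weaker than their counterparts in buffer, and poor ones to change little. Subtract background, average the triplicates, and calculate loss as 1 − (treated signal / buffer signal). You can read that as phosphate removed and rank the peptides as planned.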